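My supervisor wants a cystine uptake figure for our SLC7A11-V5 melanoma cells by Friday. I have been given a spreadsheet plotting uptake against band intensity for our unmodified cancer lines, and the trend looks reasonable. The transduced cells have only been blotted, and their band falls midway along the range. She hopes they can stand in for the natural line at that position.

A whole-cell band counts SLC7A11 whether or not it reaches the membrane. Getting there takes SLC3A2, which other transporters already occupy, and that probably explains why introduced protein tends to accomplish less. My spreadsheet would likely overestimate these cells. With only a few tagged lines behind that expectation, I can't just apply a discount. I'll run labelled cystine uptake on unstressed transduced, parental and natural cells together, within the linear range, and compare blank-corrected counts per cell. If ours fall short, I'll raise expression until transport agrees and accept the darker band.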